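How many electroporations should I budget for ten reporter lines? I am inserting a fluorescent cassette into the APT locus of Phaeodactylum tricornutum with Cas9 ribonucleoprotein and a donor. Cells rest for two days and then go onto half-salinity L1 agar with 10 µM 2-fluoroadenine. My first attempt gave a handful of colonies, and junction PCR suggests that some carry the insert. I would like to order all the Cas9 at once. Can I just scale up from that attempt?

Change the plates before you extrapolate. Keep the 10 µM 2-fluoroadenine and add 5 µg/ml adenine. Your desired lines are APT knockouts, and the drug alone recovers substantially fewer of these, so your present rate will probably make you overorder.

You might expect adenine to be useless to cells that cannot salvage it, or to rescue unedited cells. In practice it helps the knockouts and selection holds. It does harm wild type, so leave it out of your stock cultures.

The size of the improvement is not well established. Share your next electroporation evenly between supplemented and unsupplemented drug plates, keeping the two-day rest, and check that a no-guide sample stays blank on each. Spread all the cells over a range of densities and wait a fortnight or longer.

Then restreak, genotype both APT alleles and verify both insert junctions, because small disruptive mutations also confer resistance. Double the number of correct lines from the supplemented half to estimate lines per electroporation. Divide ten by that figure, round up, and allow spare reactions.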